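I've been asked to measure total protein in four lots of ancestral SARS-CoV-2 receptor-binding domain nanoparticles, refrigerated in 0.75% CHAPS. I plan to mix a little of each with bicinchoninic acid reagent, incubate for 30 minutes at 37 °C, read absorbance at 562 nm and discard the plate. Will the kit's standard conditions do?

That temperature would worry me if I needed receptor binding afterwards. A scaffolded trimer of this domain melts at roughly 37 °C in 0.75% CHAPS, despite a published 49 °C. With detergent effects varying from lab to lab, I would check melting with and without CHAPS before warming anything that had to stay folded. But this assay measures copper reduction, which unfolded protein also carries out, and the warmed portions get thrown away. The stocks stay refrigerated. I'll prepare standards in matching buffer and incubate at 37 °C as usual.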